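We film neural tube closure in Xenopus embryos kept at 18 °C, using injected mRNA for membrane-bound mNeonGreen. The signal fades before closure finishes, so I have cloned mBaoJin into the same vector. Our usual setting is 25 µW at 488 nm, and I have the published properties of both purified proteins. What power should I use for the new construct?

Measure it in your frogs, and be prepared to go above 25 µW. In day-old zebrafish with codon-optimised membrane markers, mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold merely draws level. What they offer is slower bleaching. Purified-protein figures omit folding, maturation and persistence in the animal, and even conservative estimates from them can call for half the necessary power. The fish ranking may itself change in Xenopus at 18 °C.

Match the tag and codon optimisation, then co-inject each green mRNA with a fixed dose of equally tagged mScarlet3 mRNA. At your filming stage and temperature, image about 20 embryos per construct, three fields each, with identical settings. Subtract laser-off backgrounds, divide mean green by mean red, and average per embryo. B is the mean mBaoJin ratio divided by the mean mNeonGreen ratio. Below saturation, set 25 µW/B and confirm that your normal signal returns.

Finally, compare triplicate bleaching series at matched starting signal. Comparing at equal power would flatter the dimmer protein.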